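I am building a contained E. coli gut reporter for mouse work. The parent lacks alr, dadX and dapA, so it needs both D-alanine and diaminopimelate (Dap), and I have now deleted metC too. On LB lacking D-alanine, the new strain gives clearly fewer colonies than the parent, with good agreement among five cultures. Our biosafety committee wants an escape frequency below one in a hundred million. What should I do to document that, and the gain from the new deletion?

Escapees from a wall-precursor requirement can fail to form colonies on LB, probably because they burst. Protective agar may reveal around ten times more D-alanine escapees, and your metC advantage may vanish there. Agreement among cultures cannot expose a loss that they all share, so the priority is to measure on both media.

1. Autoclave brain-heart infusion at 75 g/L with agar at 20 g/L. In another bottle, autoclave sucrose at 200 g/L with 10 mM magnesium sulfate. Mix them one to one, and prepare LB too.

2. Pour four versions of each medium: with 200 µg/mL D-alanine plus 50 µg/mL Dap for viable counts, with each supplement alone, and with neither. Recheck both requirements after any deletion or change of background, since losing metC can increase slow Dap escape.

3. Wash independent cultures of both strains and spread each on every plate type. Keep them at 37°C until counts stop climbing.

4. Confirm each colony on the selective medium where it appeared. LB could reject a real but delicate escapee.

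5. Calculate confirmed escapees per viable cell plated for each medium. Zero colonies gives a 95% upper bound of three divided by cells plated, so your target requires more than 3 × 10⁸ cells per condition.

6. Send the committee frequencies and parent-to-mutant ratios for both media, with confidence intervals, and base your claim on the highest frequency.

Do not simply multiply your LB figure by ten, because that estimate rests on few strains. The media also differ in nutrients, so the osmotic explanation remains unproven.

Test clearance from mice separately. Methionine in rich agar represses metC, hiding growth that can occur without mutation where methionine is scarce. Your deletion may therefore help in the animal even if protective plates show no significant benefit.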